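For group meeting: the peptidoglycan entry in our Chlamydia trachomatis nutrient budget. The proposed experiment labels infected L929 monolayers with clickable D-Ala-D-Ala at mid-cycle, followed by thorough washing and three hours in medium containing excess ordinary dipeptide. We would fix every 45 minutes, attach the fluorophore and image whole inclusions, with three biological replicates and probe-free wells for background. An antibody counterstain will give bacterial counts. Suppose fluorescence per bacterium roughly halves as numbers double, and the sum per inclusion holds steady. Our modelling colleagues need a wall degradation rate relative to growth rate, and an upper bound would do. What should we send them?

What would a steady sum per inclusion tell me? At first sight, the old wall survives and is shared between daughters. Degradation would then be slow compared with growth. But that follows only if degrading the wall removes its label from the image.

Could the steadiness be an imaging artefact? I doubt it. Each time point is fixed separately, so bleaching does not accumulate. Probe-free wells cover background. Are the bacteria stalled? No, their numbers double.

Does an inherited wall fit this organism? Here I have trouble. Chlamydia trachomatis has no conventional sacculus. It makes a narrow peptidoglycan ring at the division site, which is remodelled and dismantled as division proceeds. I would expect substantial degradation during a doubling.

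Where would the label go, then? It could stay in the bacterium. Chlamydia limits the release of wall fragments that alert its host, and salvage is a plausible fate for them. Label cut from one ring might enter the next, or persist in fixable intermediates. Either way, the sum holds steady and the signal per bacterium halves. Fast turnover with retention looks just like no turnover.

Doesn't the excess ordinary dipeptide prevent this? It competes with free probe, including any left in the host cell. It need not compete well with material reused internally, especially as larger peptides. Nor does it flush out retained fragments.

So I am fairly confident that these data cannot cap degradation. I would send the modellers an upper bound on net label loss from the inclusion, taken from the confidence limit on the slope of log total fluorescence and divided by the growth rate. Tell them that gross wall degradation remains unmeasured and could equal or exceed the growth rate. They should keep degradation and recycling as separate terms, with no upper bound on degradation from this experiment.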